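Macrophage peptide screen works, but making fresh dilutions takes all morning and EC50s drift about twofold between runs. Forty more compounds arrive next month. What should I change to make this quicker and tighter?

Stop making dilutions fresh. Prepare each series once, freeze it as single-use plates and thaw one per run. That saves the morning and removes the likeliest source of drift.

1. Dissolve each peptide once, at 1 to 10 mM in DMSO or in water if freely soluble. Put hydrophobic ones straight into neat DMSO, since water can leave particles that lower apparent potency and may themselves trigger macrophage IL-1β release. This doesn't hold for every peptide or lab, so check their top working dilutions for particles at 200× beside vehicle. Correct for net peptide content, and ask for the forty newcomers in preweighed aliquots.

2. Make ten-point, threefold series in a polypropylene master plate with a multichannel, changing tips at each step. Use 1,000 times final concentration for DMSO stocks. For aqueous series, use 10 to 100 times final with 0.1% low-endotoxin BSA to limit adsorption.

3. Dispense 5 to 10 µL copies, seal with foil and store at −80 °C. On the day, thaw, spin, dilute through an intermediate plate of medium and dose in one transfer, keeping DMSO at 0.1% throughout.

4. Standardise the cells, which are the next suspect. Fix seeding density, timing and serum lot, and use a narrow passage range or consistent differentiation schedule. Reserve one lot of any stimulus too.

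5. Put a reference peptide curve and vehicle controls on every plate. Fit all curves the same way, and report potency relative to the reference alongside the EC50.

6. Screen the new compounds at three tenfold-spaced concentrations in duplicate, then run full curves on the actives on three separate days. Go straight to curves if you expect most to work.

Before the delivery, compare frozen and fresh series of three peptides over three runs. If the frozen ones are tighter, preparation was the problem. If both shift together, look to the cells, which will vary particularly between primary donors. Any peptide that loses potency frozen should be kept as concentrated aliquots and diluted on the day.

Twofold is fairly normal for a cell assay, so expect a modest tightening. If you can borrow an acoustic or digital dispenser, direct dosing from DMSO stocks is quicker still.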